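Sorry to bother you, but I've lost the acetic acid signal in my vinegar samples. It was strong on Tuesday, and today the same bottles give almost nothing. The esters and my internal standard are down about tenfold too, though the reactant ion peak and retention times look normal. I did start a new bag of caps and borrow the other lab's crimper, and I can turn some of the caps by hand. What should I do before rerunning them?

Fix the seals first, because the vials are almost certainly leaking. A properly crimped cap shouldn't turn easily by hand, and losing the acid, esters and internal standard together fits vapour escaping during incubation. The normal reactant ion peak and retention times suggest the instrument itself is fine.

1. Check the new caps against the old bag. The diameter, septum material and thickness should match, and the septa should sit flat with the PTFE side facing the sample.

2. Use your usual crimper if you can. Otherwise, ask the other lab before adjusting theirs, then practise on empty vials until the cap resists turning and its skirt is tucked evenly under the rim. A deeply dished septum or buckled cap means you've gone too tight, which can also leak.

3. Leak test a few empty, crimped vials by submerging them in water at about 60 °C for a minute. A stream of bubbles from the rim shows a bad seal.

4. Run three well-sealed vials of internal standard, prepared as usual, plus one with an old cap if any remain. If the signals return to their earlier level and agree within your normal scatter, typically about 10%, you're ready. If only the old cap works, replace the new bag.

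5. Prepare fresh aliquots from the original bottles, with fresh internal standard. Recrimping today's vials won't restore what has escaped. Include a blank with a new cap, since different septa can add background peaks.

If tight vials still read low with both kinds of cap, look next at the syringe for a partly blocked needle or leaking plunger. Also confirm that the injection volume and incubation settings match Tuesday's method.

Exclude today's results rather than correcting them with the internal standard, because compounds escape at different rates, and repeat anything else sealed with that combination of caps and crimper. From now on, give every cap a quick twist before it goes in the tray.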